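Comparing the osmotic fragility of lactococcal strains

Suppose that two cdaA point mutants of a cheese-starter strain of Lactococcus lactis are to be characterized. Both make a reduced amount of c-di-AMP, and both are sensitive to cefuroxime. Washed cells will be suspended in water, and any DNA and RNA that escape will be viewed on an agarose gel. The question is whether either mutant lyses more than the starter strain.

A natural first choice is to support all three cultures with NaCl and rely on washing to remove its influence. However, growth with as little as 0.05 M NaCl leaves such mutants less prone to lyse in water afterward. Their lanes may then resemble the parent's, and a real defect can go unnoticed.

The comparison must therefore begin in unsalted glucose-yeast extract (GY) broth. One liter contains 13.3 g each of glucose and yeast extract, plus 10 mL of 0.1 M K2HPO4.

Collect the cells from 1.5 mL of culture at an OD600 of roughly 0.5. Rinse them in 0.1 M K2HPO4 (pH 6.5) containing 10 mM MgSO4, and again at one-tenth strength, retaining the rinses to trace any premature lysis. Suspend them in 100 µL of pure water, centrifuge within 1 minute, and electrophorese 20 µL of the supernatant. Greater lysis appears as heavier nucleic acid bands.

Salted cultures serve only to demonstrate rescue. Score each mutant against the parent using the lanes from unsalted GY.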